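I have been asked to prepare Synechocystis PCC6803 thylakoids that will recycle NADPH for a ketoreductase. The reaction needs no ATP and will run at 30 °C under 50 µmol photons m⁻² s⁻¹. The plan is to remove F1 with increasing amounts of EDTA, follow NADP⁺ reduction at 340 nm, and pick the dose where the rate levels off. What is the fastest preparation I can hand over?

The top of that curve would undersell these membranes. Under our conditions, EDTA alone adds only about a third, and the rate is flat from 2.5 to 10 mM. But isolation already depletes the phycobilisomes, and after stripping these antennae are barely detectable. Membranes treated at 10 mM are limited by that shortage, and giving the antennae back roughly doubles their rate. So my first job is to get purified phycobilisomes.

For a batch containing 200 µg chlorophyll, I will work as follows.

1. I will suspend it in 10 mL, giving 20 µg/mL, of 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate.
2. I will incubate it with 10 mM EDTA for an hour at 4 °C, then sonicate on ice six times for 30 seconds at 50% duty.
3. I will wash twice at 150,000 × g, an hour each, with 10 mM MgCl₂ replacing the EDTA.
4. I will resuspend in 40 mL with phycobilisomes containing 720 µg phycocyanin and 360 µg allophycocyanin. That is 18 µg and 9 µg per 5 µg chlorophyll in each milliliter, and twice as much would gain nothing.
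5. After 20 minutes in darkness at room temperature, I will pellet the membranes to remove unbound antennae.
6. I will follow A340 under our lamp at 5 µg chlorophyll/mL with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. I won't be generous with ferredoxin, since it inhibits from 20 µM upward.

My unstripped control needs the same add-back, because it speeds up too. I expect the finished batch to run at about twice that control's rate, close to what the control reaches with 5 µM of the uncoupler FCCP.

I will hand over stripped, reconstituted membranes and keep them dark at 4 °C until the ketoreductase is ready.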